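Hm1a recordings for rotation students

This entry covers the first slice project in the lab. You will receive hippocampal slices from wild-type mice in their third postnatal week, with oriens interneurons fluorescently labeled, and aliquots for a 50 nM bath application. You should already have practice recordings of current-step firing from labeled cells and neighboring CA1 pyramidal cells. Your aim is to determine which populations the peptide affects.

Measure spike probability at a fixed synaptic stimulus, because long somatic steps can overlook the response.

1. Leave out blockers and hold near −60 mV, so cells start alike in a working circuit.
2. Tune ten Schaffer collateral shocks at 1 Hz to evoke four to six spikes, where sensitivity is greatest.
3. Repeat in Hm1a without retuning, which would cancel the increase.
4. Compare each population with time-matched vehicle to allow for drift. Expect pyramidal cells and interneurons alike to spike more often, although inhibition remains intact.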